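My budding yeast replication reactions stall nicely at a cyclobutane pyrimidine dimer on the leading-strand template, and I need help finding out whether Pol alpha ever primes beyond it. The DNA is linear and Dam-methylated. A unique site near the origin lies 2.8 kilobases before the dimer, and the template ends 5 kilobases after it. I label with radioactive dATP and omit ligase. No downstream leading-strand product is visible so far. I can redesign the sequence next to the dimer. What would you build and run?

Build in unique sites for three duplex-specific enzymes at approximately 20, 55 and 85 nucleotides after the dimer. Clustering them beside it seems safer for short gaps, but lagging-strand daughters can resist cutting there and inflate apparent restart. Extending the window removes nearly all of them, while longer re-priming gaps stay protected.

After replication, cut at your origin-proximal site and electroelute full-length DNA from a native gel. Give three aliquots DpnI together with the closest enzyme, the closest pair, or the whole set. Resolve each on a native gel and then in a denaturing dimension.

Beneath the resistant band, look for a 2.8-kilobase stalled strand and a restart strand of 5 kilobases minus the gap. A smear of a few hundred nucleotides represents Okazaki fragments. Select the least extensive digest that clears this smear and spares both long strands. Do not substitute a distant downstream cut, which lagging-strand daughters would also undergo.

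Both strands should be absent with undamaged template and without an essential firing factor, the latter excluding replication-independent labelling. The spacing has only qualitative support, so trust your digest series over my numbers. Report a lower bound, because gaps ending inside the window are discarded.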